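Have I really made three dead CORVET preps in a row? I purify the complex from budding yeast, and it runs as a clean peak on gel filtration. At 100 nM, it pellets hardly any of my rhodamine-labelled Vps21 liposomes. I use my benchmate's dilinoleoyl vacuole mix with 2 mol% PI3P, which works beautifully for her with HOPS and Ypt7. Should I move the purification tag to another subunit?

Leave the tag alone until you have changed the lipids. Yeast CORVET needs roughly five times your PI3P for efficient tethering. HOPS accepts many compositions, so your benchmate's success cannot vouch for this one.

Remake the liposomes with 10 mol% long-chain PI3P, taking the extra eight percentage points out of PC. Retain every other ingredient and the dilinoleoyl chains, because even that much PI3P won't rescue a bare PC/PE mixture. The exact requirement is poorly mapped, so run your old and new liposomes side by side, each with buffer-only and Rab-free controls.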